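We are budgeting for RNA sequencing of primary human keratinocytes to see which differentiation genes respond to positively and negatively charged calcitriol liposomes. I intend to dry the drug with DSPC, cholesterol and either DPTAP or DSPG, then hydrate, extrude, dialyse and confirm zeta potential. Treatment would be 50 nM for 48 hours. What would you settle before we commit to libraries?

Settle the real dose. Whichever charge you choose, those DSPC particles retain just 2% or so of the calcitriol, and their zeta potential will still look right. Your 50 nM would be nearer 1 nM, so a short gene list could simply reflect underdosing.

Swapping DSPC for DOPC gets you roughly 60% retention with little shift in size or charge. Make both formulations that way, measure calcitriol in every dialysed batch by HPLC, and sequence only cultures whose 50 nM was calculated from that measurement.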